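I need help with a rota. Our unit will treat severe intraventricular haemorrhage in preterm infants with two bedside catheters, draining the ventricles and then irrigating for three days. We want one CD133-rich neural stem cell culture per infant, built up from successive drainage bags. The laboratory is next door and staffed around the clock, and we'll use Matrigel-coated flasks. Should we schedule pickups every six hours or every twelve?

Most people would fret about cells dying in transport, but with a staffed laboratory next door, that journey is a small concern.

What your rota assumes is that every stage of a washout is equally worth collecting. Yet a pool of fluid that has been gathering cells for days can be emptied only once. The liquid that replaces it passes through quickly and may pick up proportionally fewer of the cells you want.

This may explain, though nobody has tested it, why endoscopic lavage gives cultures around 25% CD133-positive at passage 3, when the cerebrospinal fluid drawn beforehand gives around 60%. The evidence is slim, and slow catheter irrigation could behave differently. Still, I suspect that either timetable would have you steadily adding poorer material to your best sample.

Build the rota around catheter insertion. Have someone there to receive the first undiluted bloody fluid, drawn gently into a 50 mL syringe before the infusion starts, in whatever volume the clinician considers safe. Spin it promptly at 370 × g for 10 minutes, plate it alone, and book a medium change 24 to 48 hours later. For the first few infants, also grow an irrigation bag separately and compare CD133 at passage 3. That should tell you whether later pickups deserve any staff time, but do not add them to the first-draw culture.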